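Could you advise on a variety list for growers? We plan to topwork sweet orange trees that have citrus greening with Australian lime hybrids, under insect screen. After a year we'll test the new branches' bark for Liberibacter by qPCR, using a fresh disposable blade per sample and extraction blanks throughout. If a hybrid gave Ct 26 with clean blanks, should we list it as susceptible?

Most people would ask about contamination, but fresh blades and clean blanks make that unlikely. My concern is that your sample shares its plumbing with a known source. When a product moves between compartments, a recipient can pass for a producer. Inactive genes in artificial vesicles, for instance, get copied alongside active neighbours, probably using nucleotides that leak over.

Your old trunk probably supplies bacteria to the branches, and qPCR counts them dead or alive. You might steer growers away from a resistant variety.

So don't list it on bark Ct. In greenhouse grafts, stems occasionally rival susceptible controls despite negative leaves and budwood that transmits nothing, and I'd suspect this in larger trees too. Test midribs and flush over two years. Graft apical budwood onto healthy sweet orange, checking at 12 and 24 months. Finish by cutting to 5 cm above the union and testing regrowth at 30 days. Include susceptible scions, and reserve "susceptible" for reproducible leaf infection or transmission like theirs.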